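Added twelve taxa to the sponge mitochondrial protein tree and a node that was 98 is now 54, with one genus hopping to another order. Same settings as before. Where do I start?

Start with the twelve additions. My best bet is that one is fast-evolving or compositionally biased and is attracting your genus, since mitochondrial rates vary greatly among sponges. At 54, the node is unresolved, so don't interpret the move yet.

The quickest test is to drop all twelve from the new trimmed alignment, without realigning, and rerun. If the 98 doesn't return, the alignment changed. If it does, add them back one at a time to find the cause.

1. A long or biased branch is pulling on the genus. Look at its new neighbours' branch lengths and IQ-TREE's composition test, especially if you added calcareous or glass sponges. Try a mixture model such as mtZOA+C60+F+G, with and without the suspects and distant outgroups.

2. An incomplete taxon is wandering between bootstrap replicates. Check gene occupancy and run RogueNaRok on the bootstrap trees. If pruning one taxon restores support, report both versions.

3. The alignment or trimming shifted. Identical settings retain different columns once divergent sequences are added. Compare lengths per gene, inspect for frameshifts, and check the translations, which should use genetic code 4 for demosponges.

4. A new record is misidentified, contaminated or wrongly concatenated. BLAST its genes separately and build single-gene trees. One discordant gene suggests a sequence mix-up, while consistent misplacement calls for checking the voucher. Correct or remove the record.

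5. The original 98 was misleading. Better sampling can break up an artificial grouping, and many traditional sponge orders have been redrawn. Check the genus in the World Porifera Database, and take the new position seriously if it strengthens under better models.

If the data are clean and the node stays weak, run two PhyloBayes CAT-GTR chains to convergence and compare the placements with an AU test in IQ-TREE. If neither settles it, report the position as uncertain and look to 18S, 28S or other nuclear data.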